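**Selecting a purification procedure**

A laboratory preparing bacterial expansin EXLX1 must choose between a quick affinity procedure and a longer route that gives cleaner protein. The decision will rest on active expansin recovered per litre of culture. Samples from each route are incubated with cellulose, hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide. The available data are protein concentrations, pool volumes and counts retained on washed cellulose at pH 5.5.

A recovery calculation requires an assay that responds to active expansin. At pH 5.5, HTG is at its optimum but is scarcely stimulated, so these counts cannot distinguish the routes.

First establish the working pH. Assay a fresh reference expansin and a buffer control in triplicate at pH 4.5, 5.5, 6 and 6.8. After deducting inactive-HTG blanks, calculate R = reference counts / control counts. Adopt the pH with the greatest reproducible R and a signal well above background. Stimulation is normally largest at 4.5 and intermediate at 6–6.8, although the supporting evidence is sparse.

All reactions must contain bovine serum albumin at 0.33 mg/ml. Without it, contaminating proteins may keep HTG from becoming immobilised on cellulose and so flatter the cruder preparation. True stimulation remains when albumin is increased.

Next, exchange both pools into the reference buffer and read them against a concurrent dose curve, which need not be linear. Multiply reference-equivalent concentration by pool volume and divide by culture volume. Verify the readings with a known addition of reference expansin before selecting a route.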